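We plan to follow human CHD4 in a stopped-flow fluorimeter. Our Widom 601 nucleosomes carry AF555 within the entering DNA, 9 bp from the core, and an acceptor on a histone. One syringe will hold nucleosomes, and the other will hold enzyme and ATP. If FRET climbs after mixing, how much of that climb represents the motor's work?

Mixing starts both binding and hydrolysis, so the total rise contains a contribution from each. With CHD4 on these nucleosomes, binding alone gives about half, which a nucleosome-only baseline misses. Measure it by mixing with enzyme alone, then with enzyme plus non-hydrolysable AMP-PNP. Rearranging gives:

Rise from hydrolysis = rise with ATP − rise in binding controls.

This describes labelled particles, and the entry dye itself reduces sliding. Since results vary between labs, compare your labelled and unlabelled nucleosomes in a native-gel sliding assay using one stain. Report that comparison beside the subtracted rise.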